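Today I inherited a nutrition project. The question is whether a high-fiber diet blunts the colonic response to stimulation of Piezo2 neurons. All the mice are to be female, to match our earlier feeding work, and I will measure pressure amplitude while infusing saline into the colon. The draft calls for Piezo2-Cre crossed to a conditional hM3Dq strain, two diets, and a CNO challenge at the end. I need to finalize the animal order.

Most people would order the cross and find a gentle CNO dose, perhaps given intrathecally. Neither precaution has yielded a usable window in these females. Standard doses kill them, around a hundredth as much can still disturb breathing, and the intrathecal route causes dyspnea as well.

So my order changes to Piezo2-Cre alone, and the receptor goes only into colon-projecting neurons. That means four colonic muscle injections of retrograde AAV encoding hSyn-DIO-hM3Dq-mCherry, diluted about 5 µL into 20 µL of saline, two months before the challenge. I can then measure pressure before 2 mg/kg intraperitoneal CNO and within one to two hours afterward, checking breathing throughout. Labeled T13–L2 and L6 ganglia with an unlabeled L4 will confirm targeting.

The all-female design must change too. Females may not become hypersensitive at all, and I could wrongly credit fiber with protecting them. Males on the control diet will show whether stimulation works. Since little evidence exists, I should first check for a response in each sex on that diet, without pushing CNO higher if females stay unchanged.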